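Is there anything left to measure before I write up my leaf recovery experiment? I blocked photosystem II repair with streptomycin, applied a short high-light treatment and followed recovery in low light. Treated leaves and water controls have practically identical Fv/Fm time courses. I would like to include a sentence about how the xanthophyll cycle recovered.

Most people would cite the matching Fv/Fm and the epoxidase's nuclear encoding, and call the cycle unaffected. However, streptomycin can slow zeaxanthin epoxidation under exactly these conditions, apparently indirectly and perhaps through blocked repair.

Measure violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z) by HPLC in both groups, from before exposure through four hours of low light. Plot 100 × (Z + 0.5A)/(V + A + Z). A shared peak with a lagging decline indicates slower epoxidation. The evidence is limited, so check with enough replicates to see a ten-point gap.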